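Dear student,

Can a poor competitor win? A protein that strongly prefers one DNA sequence can lose its binding signal on a gel when flooded with random DNA, possibly in part because sheer numbers capture the limited protein. Performance in a crowd depends on who else is using the supply. Now consider your plan.

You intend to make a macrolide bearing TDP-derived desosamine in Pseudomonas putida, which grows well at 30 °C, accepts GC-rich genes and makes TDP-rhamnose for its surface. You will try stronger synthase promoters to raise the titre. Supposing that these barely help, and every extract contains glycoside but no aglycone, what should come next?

Rhamnose and desosamine come from one precursor. Think of that as the protein, with rhamnose synthesis as the random DNA drawing it away. Further synthase work might then be wasted effort.

You would expect a shortage to leave bare aglycone. Yet in E. coli, sugar genes can slash total output while conversion stays complete, for unresolved reasons, and deleting competing pathways can lift titre more than tenfold. In your organism this is only a suspicion.

Don't let absent aglycone dismiss it. Grow triplicates with and without the sugar genes, and compare total macrolide in moles, using separate standards. If the glycosylating strain falls far short, try inactivating rmlC while keeping rmlA and rmlB. Check growth and absolute glycoside titre, which should rise if that drain matters.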